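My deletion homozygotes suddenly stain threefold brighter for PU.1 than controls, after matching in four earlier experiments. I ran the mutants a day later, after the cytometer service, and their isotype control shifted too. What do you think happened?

This is most likely an instrument shift. The isotype moved too, and servicing can change laser alignment, power or detector settings, so I wouldn't read it as extra PU.1.

1. The service changed sensitivity or reset your settings. Compare voltages, compensation and bead QC records for the two days. If beads at your settings, or unstained cells, also rose about threefold in that channel, you have your answer. Reset the voltages to your old bead targets and redo compensation.
2. The extra day raised the background. If the mutants sat in fixative or were stained separately, autofluorescence or nonspecific binding may have increased. With unchanged beads, brighter unstained cells point to storage or fixation, while a rise only in stained tubes points to antibody amount, cell number or washing.

The quickest check is to run any leftover control and mutant cells back to back. If they match, the difference came from the separate runs. A similar ratio of PU.1 to isotype median on both days would also be reassuring, though I wouldn't use it to rescue the comparison.

For the repeat, fix, stain and acquire both genotypes together, with equal cell numbers and one antibody mix. Labelling one genotype with a fixation-stable dye lets you stain both in the same tube. Only pursue a biological explanation if the difference survives that.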